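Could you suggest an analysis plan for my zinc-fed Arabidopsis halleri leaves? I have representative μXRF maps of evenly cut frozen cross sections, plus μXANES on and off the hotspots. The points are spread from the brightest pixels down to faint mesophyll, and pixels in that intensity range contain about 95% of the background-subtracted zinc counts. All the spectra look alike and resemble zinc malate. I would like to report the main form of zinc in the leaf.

You can fit these spectra and read their agreement in the ordinary way. Agreement on and off hotspots misleads when only enriched locations give usable spectra, leaving much of the metal in dilute tissue that nobody measured. A bulk spectrum is then needed to identify the dominant form. Your points, however, span the concentrations that hold about 95% of the zinc. The remainder could shift a species' overall share by no more than about five percentage points, which would not overturn a clear majority.

Put the samples and standards on a common energy scale, normalize them consistently, and run linear combination fits with the same references for every point. Inspect the residuals and confirm that the fractions agree within their uncertainty. Then report the average and spread, and mark the measured positions on a map.

If the fits bear out what you see, say that leaf zinc is predominantly malate-like, with similar binding on and off the hotspots. Keep the word "like," because that component can also represent citrate or hydrated zinc.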